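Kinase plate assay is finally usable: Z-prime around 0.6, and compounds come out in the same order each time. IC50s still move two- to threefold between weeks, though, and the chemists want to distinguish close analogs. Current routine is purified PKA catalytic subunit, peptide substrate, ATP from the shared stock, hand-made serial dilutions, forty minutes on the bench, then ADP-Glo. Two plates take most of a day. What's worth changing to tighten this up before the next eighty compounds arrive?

I'd start with ATP and reaction timing. IC50s for ATP-competitive inhibitors track ATP concentration, so replace the shared stock with single-use aliquots of ultrapure ATP, checked by absorbance at 259 nm. Measure the apparent Km and fix ATP near it, typically 5 to 20 µM for PKA. Aliquot the enzyme too, incubate sealed plates at 25 °C, and confirm that forty minutes is linear, with about 10% conversion. Start and stop wells in the same order.

Next, tackle dilutions, which probably also consume much of your day. Make ten-point, threefold series in DMSO with a multichannel, changing tips each step, and prepare single-use daughter plates. Keep final DMSO constant at 1% or less, and include 0.01% Triton X-100 to limit sticking and aggregation. Acoustic dispensing into 384-well plates is better still if you can borrow access.

Put a reference such as H-89 on every plate. Run close analogs together in duplicate on three days, and compare pIC50s relative to that reference. If potencies approach the enzyme concentration, lower the enzyme or raise ATP, since those compounds will otherwise look alike.

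Before the eighty arrive, check your old data. Compounds shifting together implicate reagents or temperature, while independent scatter suggests dilutions. Then repeat six compounds on three days to show the chemists what difference you can resolve.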